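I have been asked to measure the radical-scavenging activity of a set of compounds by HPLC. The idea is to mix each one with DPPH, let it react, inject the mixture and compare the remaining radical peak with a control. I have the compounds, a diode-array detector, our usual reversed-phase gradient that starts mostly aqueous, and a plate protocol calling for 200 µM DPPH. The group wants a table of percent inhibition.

I cannot simply borrow the plate concentration. A watery gradient turns radical into DPPH-H during the run, sometimes wiping out even a 1 mM injection, so my control could look fully scavenged.

My first job is therefore to inject DPPH alone in methanol, from 0.5 to 3 mM in 0.5 mM steps, with the real gradient and injection volume and no acid. I will divide the radical area at 517 nm by the earlier DPPH-H peak's area at 330 nm, find where that ratio stops rising, and rule out detector saturation. I need to work above that point. I will pencil in 2.5 mM, although that guidance rests on just one system.

If it holds, I will mix five volumes of 3 mM DPPH with one of 3 mM compound, diluting the strong ones. Inhibition is 100 × (control area − sample area)/control area at 517 nm, and flavone should show none. Residual loss may still inflate values by about a tenth, so for absolute figures I will convert areas to calibrated concentrations first.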